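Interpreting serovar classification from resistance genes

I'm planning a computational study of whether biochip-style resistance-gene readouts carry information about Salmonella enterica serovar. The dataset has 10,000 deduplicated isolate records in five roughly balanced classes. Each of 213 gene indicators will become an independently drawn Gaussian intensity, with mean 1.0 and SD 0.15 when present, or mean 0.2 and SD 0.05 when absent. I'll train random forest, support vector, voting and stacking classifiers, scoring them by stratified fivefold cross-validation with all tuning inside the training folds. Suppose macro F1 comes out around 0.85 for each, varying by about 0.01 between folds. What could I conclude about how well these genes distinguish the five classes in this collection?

My first question is whether the score would describe the genes or the simulated readout. If I put a threshold at 0.4, it sits four standard deviations from both the absent and present means. That gives roughly three wrong calls per 100,000, so fewer than 1% of records would have even one error across 213 genes. The noise is also drawn without reference to serovar, so it cannot create class information. The intensities are effectively the original presence/absence table, and noise is far too small to explain the shortfall from perfect classification.

Next I wonder about relatedness. Deduplication does not remove clonal relatives, and resistance genes travel with lineages and plasmids, so the classifiers may partly recognise successful clones. That could account for much of the score and would matter for predictions in other countries or years. For a question about this collection, however, those associations are part of the real information the genes carry.

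Could I be overreading the agreement between models? They share the same data, and the ensembles probably reuse the same base learners, so agreement does not prove that 0.85 is the ceiling. Still, it would take a huge bias to undermine the main finding. Chance is about 0.20, fold variation is about 0.01, and tuning stays inside the training folds.

I would conclude that these genes distinguish the five classes well, though imperfectly, in this collection, with a cross-validated macro F1 of about 0.85 that is robust to classifier choice. The remaining errors probably arise largely from profiles shared between serovars, and there is no evident gain from voting or stacking. I would report per-class scores and the confusion matrix, since the average could conceal one weaker class. The result demonstrates information in the gene profiles, while performance on a physical biochip or a different population would need its own evaluation.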